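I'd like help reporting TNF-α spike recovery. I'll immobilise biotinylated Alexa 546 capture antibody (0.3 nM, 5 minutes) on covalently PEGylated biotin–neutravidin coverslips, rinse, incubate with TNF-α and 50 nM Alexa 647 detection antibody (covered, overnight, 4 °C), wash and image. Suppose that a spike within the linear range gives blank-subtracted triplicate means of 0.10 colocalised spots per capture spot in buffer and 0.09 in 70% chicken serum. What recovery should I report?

Let's ask what differs between the two coverslips. Both get the same antibodies, spike and overnight incubation, but only one sees serum. Could serum strip the coating, release capture antibodies or dim their dyes? The PEG is covalently attached, biotin–neutravidin dissociates extremely slowly even with free serum biotin around, and Alexa dyes are stable when cold and covered. We therefore expect little loss overnight.

Would any loss cancel? A detached antibody takes its complex with it, and an invisible capture spot drops out of both counts, so our ratio is largely protected. Selective loss of detection signal would not cancel, and it would need to reach about 10% to explain the gap. Dye damage on that scale is unlikely here, and we wash before imaging, removing most serum fluorescence and quenchers. Blanks handle the remaining background. If serum slightly hinders antibody binding, that is precisely the matrix effect that recovery should capture.

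Because the response is linear and blank-subtracted, we can divide 0.09 by 0.10. We report 90% recovery in 70% chicken serum relative to buffer, with uncertainty propagated from both sets of triplicates. That indicates little matrix interference at this spike level.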